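Anyone growing single mammary cells in gel would naturally assume that an empty-looking well has produced nothing. But replate its contents, dear student, and colonies often appear. Clones too small to notice can account for much of a population's progenitor count. Things that each fall below our standard of notice may add up to a large part of the answer.

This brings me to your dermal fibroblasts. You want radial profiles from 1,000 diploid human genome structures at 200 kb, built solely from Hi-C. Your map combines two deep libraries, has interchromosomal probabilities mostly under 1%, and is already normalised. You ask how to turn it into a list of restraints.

With so many small values, you'll be tempted to draw a line where signals begin to look convincing. That sacrifices all the unimpressive true ones, however much they amount to. Your rare contacts are those empty-looking wells. Here, though, the cost goes beyond an undercount: these contacts jointly locate the chromosomes, and dropping them warps radial profiles and blurs A/B segregation. They need to go into the model together.

Give interchromosomal contacts their own cutoff, at about 0.002. Even 0.008 loses too many, so accept contacts that only two of your structures will show. Begin with the most probable and work downward, reassigning contacts and optimizing coordinates to convergence at each stage. We know this value only from idealized simulations, so finish by testing your profiles against lamin DamID or imaging that the model has never seen.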